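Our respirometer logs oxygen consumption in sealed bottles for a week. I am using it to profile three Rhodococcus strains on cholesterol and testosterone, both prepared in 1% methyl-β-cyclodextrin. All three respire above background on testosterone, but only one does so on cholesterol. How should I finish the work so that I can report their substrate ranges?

Rerun the two cholesterol negatives with tyloxapol and with no carrier, beside the cyclodextrin bottles. Oxygen uptake depends on delivery just as growth does. A carrier that suits one strain or steroid can fail for another, regardless of solubility, so your positive traces do not validate the flat ones.

Try 0.05–0.5% tyloxapol, checking tolerance on a known substrate. For each condition, subtract the oxygen consumed in a matching inoculated bottle without steroid, and confirm cholesterol loss against a sterile bottle. Any reproducibly positive condition counts. Otherwise, report no activity detected and list the conditions.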